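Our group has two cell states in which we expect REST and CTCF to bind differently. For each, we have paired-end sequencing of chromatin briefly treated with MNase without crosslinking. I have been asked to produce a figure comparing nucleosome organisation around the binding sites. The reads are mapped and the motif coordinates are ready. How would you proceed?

Give each state two panels, one showing 162–188 bp fragments for flanking nucleosomes and another showing 122–137 bp fragments for central protection. Sites bound by these large complexes can shield almost as much DNA as a histone core. Pooling 130–200 bp may therefore draw a nucleosome where the factor sits. Withhold 138–161 bp from the flanking panel despite its 147 bp cores, because the central population can spill into it.

Treat the boundaries as provisional, since experience differs among labs. For each factor, display length against midpoint position in the state with strongest binding. The long class should start above the motif-centred signal while preserving the arrays.

Use those boundaries throughout, on samples with matched digestion. Each curve should show midpoints per 10 bp, smoothed over three bins and divided by the mean over the displayed interval. Label it as relative positioning.

Keep the caption neutral about particle identity and factor loss until you have factor ChIP for each state and H3 ChIP following light and heavier digestion. At CTCF motifs, the short class may contain fragile nucleosomes that your long-fragment panel hides.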